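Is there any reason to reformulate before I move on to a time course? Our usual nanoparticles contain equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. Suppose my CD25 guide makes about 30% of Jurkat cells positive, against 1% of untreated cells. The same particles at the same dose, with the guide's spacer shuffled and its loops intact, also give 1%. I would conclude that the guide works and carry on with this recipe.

On those numbers, your conclusion is right and the recipe can stay.

Equal-mass mixes can mislead when the only comparison is with untreated cells. In J-Lat cells, excess MPH can drive the HIV reporter without a targeting guide, so someone with just those two samples may give a guide credit it hasn't earned. That is why a mix being built from scratch should start at 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide.

Your shuffled-spacer sample settles the matter for your mix. Those cells receive just as much MPH, dCas9-VP64, lipid and looped RNA, yet their CD25 stays at the untreated level. The increase appears only when the spacer targets CD25, so it depends on your guide.

Had the shuffled guide raised CD25, lowering MPH would have been the first move. Here there is no background to remove, and cutting MPH could cost you potency. Keep your equal-mass particles and start the time course with the same three groups.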